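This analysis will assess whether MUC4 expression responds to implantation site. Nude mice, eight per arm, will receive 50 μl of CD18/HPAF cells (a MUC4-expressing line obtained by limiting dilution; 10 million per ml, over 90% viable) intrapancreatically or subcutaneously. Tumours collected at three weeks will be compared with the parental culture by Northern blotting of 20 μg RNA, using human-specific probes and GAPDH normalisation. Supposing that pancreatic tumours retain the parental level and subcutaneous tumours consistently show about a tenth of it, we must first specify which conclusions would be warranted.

A weaker subcutaneous signal could arise if those tumours contained more mouse tissue. However, both probes are human-specific, so host RNA dilutes MUC4 and GAPDH together and cancels from the ratio.

We must also consider whether the subcutaneous site merely selects cells that already express little MUC4. Such cells would have to make up at least roughly 90% of the cancer cells in each tumour within three weeks. The line was cloned, so stable low-expressing variants should be rare, and each mouse receives 500,000 cells of the same highly viable stock. A takeover that fast in all eight animals is much less plausible than reduced expression within the implanted population.

The parental culture establishes the direction of change: pancreatic tumours maintain the starting level, while subcutaneous tumours lose most of it. A consistent tenfold difference is well beyond ordinary blotting error.

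We will therefore conclude that steady-state MUC4 mRNA responds to implantation site, being maintained in the pancreas and reduced by about 90% under the skin.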